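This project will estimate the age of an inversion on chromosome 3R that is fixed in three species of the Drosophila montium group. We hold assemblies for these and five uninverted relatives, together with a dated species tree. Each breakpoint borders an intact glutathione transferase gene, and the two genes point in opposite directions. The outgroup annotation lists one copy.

We will bracket the inversion between the carriers' common ancestor and their split from the nearest noncarriers. Copy divergence could greatly overstate its age, because breaking between older tandem duplicates mimics duplication by staggered breaks, even with a single-copy outgroup. Such breaks are too common to exclude by parsimony. We will therefore report T = K/(2r), with K the corrected synonymous divergence and r about 0.011 per site per million years, as an approximate maximum, assuming no later gene conversion. It will date the inversion only if it fits the bracket and shared intergenic sequence or gene fragments support a simultaneous origin.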